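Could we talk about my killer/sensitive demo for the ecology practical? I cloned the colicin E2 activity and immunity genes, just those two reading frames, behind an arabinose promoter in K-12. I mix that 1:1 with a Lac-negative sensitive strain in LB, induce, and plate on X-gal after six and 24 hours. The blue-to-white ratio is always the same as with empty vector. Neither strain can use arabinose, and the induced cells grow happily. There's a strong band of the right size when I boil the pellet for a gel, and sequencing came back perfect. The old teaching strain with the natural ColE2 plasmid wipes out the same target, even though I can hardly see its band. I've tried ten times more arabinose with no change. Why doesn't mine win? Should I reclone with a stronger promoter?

Don't reclone with a stronger promoter. Your construct is missing the lysis gene, so the colicin is almost certainly stuck inside the cells. The natural ColE2 operon has a third gene, celB, just after the immunity gene, encoding a small lipoprotein that releases the colicin and kills the producing cell. That explains your strong pellet band and happy cultures. The old strain wins with a faint band because a small minority of cells release their contents, and very little colicin is needed.

You can confirm this overnight. Induce for three hours, filter the supernatant, and sonicate the pellet in the same volume of buffer, then filter that too. Spot 5 µl of tenfold dilutions on a sensitive lawn, alongside equivalent preparations from the empty vector and old teaching strains. I'd expect your lysate to kill at far higher dilutions than your supernatant. If it doesn't kill at all, check whether the band is in the insoluble fraction, and try less arabinose at 30 °C.

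The fix is to amplify all three genes from ColE2 as one piece and put them behind your existing promoter. Keep 0.2% glucose in the medium during cloning and overnights, since leaky lysis selects for broken constructs, and wash it out before inducing. A stall or drop in OD after induction is a good sign.

Then titrate arabinose downwards, in tenfold steps from 0.2% to 0.0002%, with an uninduced control. Full induction can kill most of your producers, so you want a dose that sacrifices only some. If that window is awkward, induce a separate portion fully and add it to the uninduced mixture. Plate at time zero too, so students can see the ratio change.

If the practical is soon, use the old strain. Your current construct would make a lovely comparison, showing that making a toxin only pays if some cells die to release it.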